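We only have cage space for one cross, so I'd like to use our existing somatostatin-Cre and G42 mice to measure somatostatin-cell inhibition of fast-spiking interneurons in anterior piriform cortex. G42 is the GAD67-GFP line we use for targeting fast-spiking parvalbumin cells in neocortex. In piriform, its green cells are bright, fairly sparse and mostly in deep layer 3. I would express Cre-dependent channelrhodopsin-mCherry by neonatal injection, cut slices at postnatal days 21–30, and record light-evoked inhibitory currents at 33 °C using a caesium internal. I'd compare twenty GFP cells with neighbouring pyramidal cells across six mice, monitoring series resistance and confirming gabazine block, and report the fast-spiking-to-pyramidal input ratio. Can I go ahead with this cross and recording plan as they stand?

I want a ratio between two identified cell types, so both the currents and the identities have to hold. Three to four weeks should allow enough channelrhodopsin expression, and neighbouring pyramidal cells largely control for variation between injections. Caesium and series resistance monitoring address clamp quality. If somatostatin-Cre also labels a recorded green cell, mCherry and a gabazine-resistant photocurrent should expose it. Twenty pairs across six mice is reasonable for a substantial difference, with the analysis accounting for animal.

That leaves what makes a green cell fast-spiking. The evidence comes from neocortex, but G42 is a GAD67 transgene, and its restriction to a subset of interneurons is not driven by the parvalbumin promoter. That selectivity need not carry over to piriform. The green cells there are sparse and mostly in deep layer 3, whereas I would expect basket cells serving the densely packed layer 2 somata to be well represented in and near that layer too. This doesn't prove a different identity, but it fits either a narrow subset or another class altogether.

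Could the recordings settle it as I go? Caesium starts reaching the soma within seconds of break-in and blocks the potassium channels that make spikes narrow and fast. A series of current steps takes a minute or so, which means the phenotype would be changing while I measured it. I could finish with twenty clean recordings and no evidence that any came from a fast-spiking cell.

The error could be large. If only half the green cells were fast-spiking and the rest received a fifth as much input, a true ratio of 1.5 would read as 0.9, reversing the conclusion. More cells would not fix that.

The cross takes at least six or seven weeks to yield recordings and uses the only cage space, whereas checking the existing G42 animals should take days. I would therefore hold the cross and first record about fifteen green piriform cells with a potassium internal, as near the planned age as possible, measuring spike width, maximum rate and adaptation. Only if nearly all are fast-spiking would I commit the cage to G42 and use caesium as planned.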